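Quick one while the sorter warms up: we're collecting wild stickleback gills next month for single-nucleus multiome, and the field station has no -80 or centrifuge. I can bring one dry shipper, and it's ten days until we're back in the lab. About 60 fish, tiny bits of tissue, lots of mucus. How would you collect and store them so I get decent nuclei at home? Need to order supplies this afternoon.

Snap-freeze the gills dry and isolate nuclei at home. Dissect immediately, rinse in cold PBS, blot off mucus and put them into prechilled cryovials in the shipper within five minutes. Freeze left and right separately as backups. Skip RNAlater, which can compromise nuclei and ATAC.

Order 150 cryovials, cryolabels, canes, sleeves, PBS and lint-free wipes, plus RNase inhibitor, BSA and 70 and 40 µm strainers for home.

Your main risk is the shipper warming. Check that it fits 120 vials and holds for about three weeks, since opening shortens that. Charge it fully and weigh it daily beforehand to check nitrogen loss.

Back home, store at -80°C and dounce straight from frozen in cold lysis buffer. Practise on spare gills first, adding an iodixanol cushion if mucus persists.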